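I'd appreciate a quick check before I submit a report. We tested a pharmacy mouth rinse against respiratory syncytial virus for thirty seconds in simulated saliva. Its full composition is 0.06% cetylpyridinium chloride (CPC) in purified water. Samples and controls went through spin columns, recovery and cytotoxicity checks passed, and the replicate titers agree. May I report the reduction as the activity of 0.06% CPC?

Yes, you may. A finished rinse can understate its active when another ingredient suppresses it, as benzoate can with CPC. Yours contains only CPC and water, so you have already tested the active alone. Calculate log10(control titer / treated titer) for each replicate and report the mean and spread. If no virus was detected, use the detection limit and give the reduction as a lower bound. State the result as the in vitro activity of 0.06% CPC against this virus at your contact time and soil load.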